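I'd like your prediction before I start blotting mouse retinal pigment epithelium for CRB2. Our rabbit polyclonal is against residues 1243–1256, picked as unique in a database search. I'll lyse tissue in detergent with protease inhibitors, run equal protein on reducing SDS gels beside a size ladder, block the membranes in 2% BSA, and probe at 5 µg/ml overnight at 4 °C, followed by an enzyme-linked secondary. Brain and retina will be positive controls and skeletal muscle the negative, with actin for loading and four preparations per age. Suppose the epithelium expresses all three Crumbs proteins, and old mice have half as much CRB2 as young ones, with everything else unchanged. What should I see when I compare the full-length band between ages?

Starting at the tissue, I want the CRB2 in the tube to come from the epithelium. Neural retina also contains it, so carryover could dilute the age difference. To hide a halving, though, retina would have to contribute signal comparable to the epithelium's own, which seems unlikely with a clean separation. Detergent should then recover a similar fraction at both ages, and proportional losses during transfer cancel in the ratio.

Next I ask what else the antibody could bind. Residues 1243–1256 lie around the start of the short cytoplasmic tail, which is conserved among Crumbs proteins, so a database search does not exclude cross-reaction. CRB3 could plausibly be recognised, but it lacks the large extracellular region and runs at a few tens of kilodaltons at most. CRB2 is about 135 kDa before glycosylation, so even strong CRB3 binding adds nothing to its band on a reducing gel.

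CRB1 is closer in size and could matter if unresolved. If it contributed as much as CRB2 in young mice, the old-to-young ratio would be 0.75. However, it is somewhat larger and only partly matches this peptide, so I would not expect both strong binding and comigration.

I therefore expect a full-length band at the same position at both ages, with about half the actin-normalised intensity in old mice, provided both signals are in the linear range. Any small CRB3 band should stay unchanged.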